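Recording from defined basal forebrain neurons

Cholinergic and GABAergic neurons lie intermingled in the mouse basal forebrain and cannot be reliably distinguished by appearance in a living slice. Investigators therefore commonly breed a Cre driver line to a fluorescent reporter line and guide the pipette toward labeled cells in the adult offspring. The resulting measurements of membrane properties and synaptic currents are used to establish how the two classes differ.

An inherited reporter permanently records Cre activity from any age, whereas a Cre-dependent virus reports only activity after injection. The consequences depend on the driver. ChAT-Cre crosses here are usually as specific as virus, labeling cholinergic cells almost exclusively. Vgat-IRES-Cre crosses can also mark most cholinergic neurons, so virus is preferred for GABAergic recordings. Inject adults with about 30 nl of Cre-dependent AAV and patch four weeks afterward. Outcomes differ among laboratories and individual mice, so verify either kind of cholinergic labeling by immunostaining, aiming for ChAT in at least 95% of fluorescent cells.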